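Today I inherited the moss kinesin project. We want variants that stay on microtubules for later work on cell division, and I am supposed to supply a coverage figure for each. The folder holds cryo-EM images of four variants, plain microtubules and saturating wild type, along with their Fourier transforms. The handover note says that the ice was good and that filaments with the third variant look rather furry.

The furry outline catches my attention, because heads attached in many orientations would look like that. Such heads contribute little to the 80 Å layer line. Roughly 15 Å of axial wobble costs three quarters of its intensity, so I could report a full coat as half a coat. Dividing by the 40 Å line wouldn't rescue me, since that mostly reports tubulin.

I need to count material even when it is smeared. I'll make real-space averages without favoring well-coated segments, keeping defocus and protofilament number comparable. After averaging lengthwise and putting the walls on one scale, I'll integrate across the whole outer fringe to get M. My coverage figure will be (M − M_bare)/(M_saturated − M_bare).

If variant three has plenty of density but little periodic signal, I'll record it as well covered and disordered. There is little experimental backing for this exact number, so I should check its repeatability on the saturated control. I'll also pellet the variant with and without microtubules, keeping the nucleotide and buffer unchanged, to see whether biochemistry agrees.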